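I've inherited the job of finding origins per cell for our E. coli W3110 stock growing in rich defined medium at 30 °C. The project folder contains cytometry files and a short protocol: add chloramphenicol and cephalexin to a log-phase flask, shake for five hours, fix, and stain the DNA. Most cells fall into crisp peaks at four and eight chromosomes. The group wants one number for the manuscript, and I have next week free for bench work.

A cell's final chromosome count matches its origins at dosing only if initiation and division stop promptly and every fork finishes. Crisp peaks reassure me about the forks, but tell me nothing about when initiation stopped.

That's my worry with chloramphenicol. Translation stops almost at once, yet initiation carries on longer than in rifampicin, possibly because transcription near the origin still helps it fire. Some of those eights may have been fours when the drug went in. Five hours of shaking would just let them finish.

So I need fresh cultures. I'll dose them in exponential growth with 300 µg/ml rifampicin and 36 µg/ml cephalexin at the same moment. About four hours is usual, but at 30 °C I should keep sampling until the histogram settles. Then I'll fix, stain and look for discrete peaks. If I'm unsure about completion, qPCR should give an origin-to-terminus ratio near one. The manuscript number will be Σ n·f(n), with f(n) the share of cells holding n chromosomes.

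Could I just scale down the old number? It may be something like a quarter too high, but that figure has a narrow basis, and other labs' results are mixed. I'd better see what happens here. I'll split one flask, giving one half the rifampicin mixture and the other 200 µg/ml chloramphenicol plus cephalexin. Dividing the chloramphenicol mean by the rifampicin mean will estimate our excess, and I'll watch for a heavier eight-chromosome peak.

Meanwhile I'll relabel the inherited result as chromosomes per cell after chloramphenicol runout. It's an upper bound, provided the division block held and replication finished.

I shouldn't claim that rifampicin acts instantly, either. It can also fail with hyperactive or heavily overproduced DnaA, though I don't expect that in this stock. If the peaks won't resolve, I'll give origin-to-terminus ratios from untreated cells and explain that they aren't origins per cell.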